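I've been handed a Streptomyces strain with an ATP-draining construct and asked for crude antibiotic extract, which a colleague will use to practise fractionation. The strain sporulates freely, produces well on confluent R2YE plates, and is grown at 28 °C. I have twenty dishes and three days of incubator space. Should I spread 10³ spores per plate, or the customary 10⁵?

The construct imitates a shortage that a crowded culture probably develops anyway. Where the background supplies a treatment, untreated samples respond too, and the treatment gets too little credit. Thus a dense lawn can activate an empty-vector control until its zones equal the engineered strain's. The evidence across labs is mixed, and in a strain comparison I'd check by plating about 10³ spores.

That error needs a comparison to spoil, however, and I'm only collecting material. My colleague can use the antibiotic whether the construct or the crowding induced it. Sparse plating is for exposing differences, while dense plating suits a harvest from a strain known to produce well that way.

I'll spread 10⁵ spores on all twenty plates and extract both mycelium and agar at 72 hours.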